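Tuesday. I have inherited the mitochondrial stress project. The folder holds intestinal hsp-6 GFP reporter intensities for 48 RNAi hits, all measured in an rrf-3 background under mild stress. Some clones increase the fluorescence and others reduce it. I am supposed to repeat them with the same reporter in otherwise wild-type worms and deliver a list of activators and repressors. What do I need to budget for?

My first instinct is to expect the same list with smaller numbers. But rrf-3 enhances RNAi, and this reporter moves both ways, so a few genes could flip substantially. Deeper depletion might do something different, or silencing might reach neurons that push the gut the other way. The evidence is slim and comes from another assay, so I will have to measure the frequency myself.

I need both backgrounds imaged together, stage-matched, with two-sided tests on log2(clone / that background's empty vector). I will plot one against the other and give the spreadsheet four categories: retained, weakened, unresolved and reversed. The last means confidence intervals on opposite sides of zero. Above all, I must not delete those rows as failed repeats.

Each flip gets a fresh replicate and a look for stunting or gut damage. Then I will thin its bacteria with empty vector and feed rrf-3 again. If that gives the wild-type direction, I will favor depth. If not, I will need gut-only and neuronal RNAi strains. Those genes stay unlabeled until I have checked mutants.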